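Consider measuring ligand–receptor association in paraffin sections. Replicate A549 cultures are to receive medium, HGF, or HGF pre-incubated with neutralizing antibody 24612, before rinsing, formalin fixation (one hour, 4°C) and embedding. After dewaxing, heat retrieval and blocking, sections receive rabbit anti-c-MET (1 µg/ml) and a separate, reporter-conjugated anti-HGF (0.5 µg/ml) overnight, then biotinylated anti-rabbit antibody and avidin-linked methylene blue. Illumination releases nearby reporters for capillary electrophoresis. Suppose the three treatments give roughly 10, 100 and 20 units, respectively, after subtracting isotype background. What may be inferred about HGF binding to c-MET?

Your signal requires retained HGF close to c-MET, so the first thing to consider is whether 24612 merely hides HGF from the detection antibody. For that to explain the drop, nearly the usual amount of HGF would have to bind the receptor with neutralizing antibody attached, and that antibody would have to keep masking it through embedding and heat retrieval. Fixation could tether some in place, but unbound complexes are rinsed away beforehand, retrieval largely denatures antibodies, and you detect with a separate one. Masking nearly nine tenths of the added signal is much less likely than reduced binding.

HGF also binds cell-surface heparan sulfate, so some could lie near c-MET without occupying it. That limits claims about direct contact, but c-MET is its high-affinity receptor, and the rinse and short range of reporter release favour receptor-associated ligand.

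You can reasonably infer that added HGF associates with c-MET and that 24612 largely prevents this. The signal rises tenfold, and neutralization removes about 89% of the increase, from 90 units above baseline to 10. These are relative measures of association, so they do not give receptor occupancy or affinity, and the baseline 10 units need not represent endogenous complexes.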